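A molecule can be abundant and still go unseen if the part that we detect is covered. In fixed brain, antibodies may find the reporter GFP in neurons but barely in astrocytes, another cell type that contains it. Fixation probably hides the binding sites, and heating restores staining.

Ordinary fixation also makes many hippocampal neurons appear to lack nitric oxide synthase, probably in the same way. Brief, weak fixation lets antibodies detect the enzyme in more of them. Both shortfalls depend on the state of the sample.

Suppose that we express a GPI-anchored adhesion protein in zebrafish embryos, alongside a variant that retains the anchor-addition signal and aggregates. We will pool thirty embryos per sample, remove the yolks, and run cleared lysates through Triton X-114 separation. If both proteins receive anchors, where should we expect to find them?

One sample is tightly packed, and detection needs an exposed site, so that sample is liable to read low. Detergent replaces the antibody here, and aggregation replaces fixation. Expect the normal protein in the detergent, but possibly some variant in the aqueous phase, looking unanchored. This happens in mammalian cells, probably through lipid burial, and needs checking in fish. The aggregates exist before handling, so gentler preparation is not the remedy.

1. Reserve native lysate for comparison. Before any separation, mix 120 µL with 120 µL of 6 M guanidine hydrochloride for 45 minutes.
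2. Add 150 µL of 2% and 1,000 µL of 0.1% Triton X-114. Do not digest yet, because the phospholipase PIPLC fails at this 0.5 M guanidine.
3. Separate, remove the aqueous layer, and add 550 µL of the 0.1% buffer to the detergent phase.
4. Incubate with and without 8 U PIPLC, separate again, and look for loss from the detergent.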